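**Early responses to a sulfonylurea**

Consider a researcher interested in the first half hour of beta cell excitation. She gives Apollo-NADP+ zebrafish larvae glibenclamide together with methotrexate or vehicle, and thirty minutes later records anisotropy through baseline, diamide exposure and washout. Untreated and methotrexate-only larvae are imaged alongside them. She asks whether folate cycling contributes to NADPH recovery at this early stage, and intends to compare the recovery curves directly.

Recovery curves arise as cells reduce the NADP+ that accumulated during oxidation, allowing anisotropy to rise again. Newly synthesised NADP+ also affects the signal. When methotrexate is present through many hours of stress, it may inhibit NAD kinase and prevent the pool from growing, concealing a folate contribution. Long protocols therefore reserve it for the last hour.

In this example, exposure lasts under an hour even including the recording, and the early response is itself the subject. Methotrexate is already being used acutely, so adding the drugs together is appropriate.

Proceed as planned, staggering larvae to keep exposure equal. Check that baselines and diamide drops are comparable. Fit each washout with its endpoint free, obtain the time to half of that larva's recovery, and subtract baseline from final anisotropy. Compare both measures between methotrexate and vehicle, with and without glibenclamide.

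If neither differs, report that no contribution was detected at thirty minutes, giving confidence intervals. That conclusion does not extend to prolonged stress, when cells may have recruited other NADPH sources.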